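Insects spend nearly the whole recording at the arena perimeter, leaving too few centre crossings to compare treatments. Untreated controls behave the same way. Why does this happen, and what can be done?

This is almost certainly normal wall following, or thigmotaxis. Insects explore boundaries and seek shelter or escape there, especially after handling. I'd try these in order:

1. Reanalyse your recordings using mean distance from the wall, which works without crossings. Speed and time moving are also useful.
2. Allow 10 to 15 minutes of settling, then record for longer under dim, even light.
3. Rotate the arena. Clustering that moves with it suggests odour or a gap, so clean and reseal it. Clustering that stays put suggests light, heat or draughts, so screen it.
4. If you need open-floor walking, use a gently sloping edge (about 11 degrees for Drosophila) and a low, slippery lid. For Drosophila, keep about 3 mm of height over the open floor, since a tighter ceiling can itself alter movement in the centre. Reshaping the arena changes what centre time means, so pilot it on controls and use it for every group.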